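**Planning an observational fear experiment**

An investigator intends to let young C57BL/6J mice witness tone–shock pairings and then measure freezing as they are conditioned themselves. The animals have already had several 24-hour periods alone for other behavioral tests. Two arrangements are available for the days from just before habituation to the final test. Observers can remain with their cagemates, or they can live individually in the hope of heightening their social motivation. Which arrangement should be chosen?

Observers should remain with their cagemates. In young C57BL/6J mice with this history, about two days of solitary housing lowers freezing, chiefly during the observer's own tone–shock trials. An investigator who isolates every animal can thus mistake a consequence of husbandry for weak learning in the strain.

Isolation may diminish the boost gained from witnessing distress, or it may depress conditioning or freezing more generally. Both possibilities lead to the same practice. House observers together, for example in fours, before and between sessions, and separate them only for procedures. A wait of about 15 minutes alone before testing preserves enhanced freezing. Score the initial tone-only responses apart from those recorded once direct shocks begin, because the early responses measure socially acquired fear more cleanly.

The effect is known in seven- to eight-week-old mice from mixed-sex, mixed-strain cages, given one priming shock and two daily exposures, and should not be presumed for adults, a first isolation or other arrangements. Unless isolation is itself under study, choose group housing.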